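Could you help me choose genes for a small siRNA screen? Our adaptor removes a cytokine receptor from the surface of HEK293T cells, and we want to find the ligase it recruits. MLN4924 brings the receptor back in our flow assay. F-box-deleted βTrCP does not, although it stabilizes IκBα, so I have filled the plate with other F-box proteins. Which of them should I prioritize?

Data like yours can arise even when βTrCP is required, because the truncated protein can protect one substrate yet miss another at every dose tested. Nobody knows how often, so check before ordering. Knock out βTrCP1 and βTrCP2 together, then restore each separately, since adaptors can favor one, as HIV-1 Vpu favors βTrCP2. In every line, divide receptor staining without adaptor by staining with it. Dependence pushes this ratio toward one, and add-back reverses that. Run a ligase-binding mutant alongside wild type, remembering that it may lose other partners too. Screen if downregulation survives a verified knockout that rescues a known target.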